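In at least one Chlamydia trachomatis strain, transformants carrying hyperactive Himar1 C9 (Q131R plus E137K) and its transposon on one replicating plasmid die out within about four to six passages under selection, even without induction. With the intermediate E137K enzyme on the same vector, they survive, expand and produce chromosomal insertions. Choosing C9 for maximum activity can therefore cost you the culture despite a successful transformation. The decline depends on the C9 allele, and the likely explanation is premature transposition from leaky expression.

C9 does produce dense libraries in Enterococcus faecium and Bacillus anthracis after brief expansion on temperature-sensitive plasmids, so match the enzyme to your host and workflow.

1. Where brief expansion on a temperature-sensitive plasmid suffices, try C9 first. Do not assume it will tolerate prolonged passage.
2. In Chlamydia, use E137K, keeping the wild-type glutamine at position 131. It survives passage and produces insertions in both C. trachomatis biovars, although the plasmid can eventually be lost under induction. It has less than half of C9's activity in E. coli, and its cost in Chlamydia insertion yield is uncertain.
3. For Chlamydia, put E137K under the tet promoter plus riboswitch A. Induce at 24 hours post-infection with 2 mM theophylline and 10 ng/ml anhydrotetracycline (2 ng/ml is also given for this recipe). This design works, although theophylline adds no visible transposase and E137K's need for the riboswitch is unproven. C9 reportedly gives no transformants without the riboswitch, and its transformants still die out with it.
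4. In other hosts where C9 transformants fail or decline, try E137K with combined promoter and riboswitch control first. Rescue outside Chlamydia is unproven, so rely on it only after the following check.
5. Before scaling up, passage a few independent, uninduced transformants beside a healthy empty-vector control for as long as library production requires. Select for the plasmid backbone's marker, not the transposon's, and count colonies or inclusions at each passage. If they expand like the control, keep the construct and confirm that induced cultures contain more distinct chromosomal insertions than uninduced ones. If they decline while the control thrives, switch to E137K with combined control, or to a weaker enzyme if you already use it, and repeat. The Q131R-only and wild-type enzymes reportedly survive passage in Chlamydia too.

Build your library with the most active enzyme that your host can stably carry for the whole of production. Start with C9 for brief expansion on a temperature-sensitive plasmid, and with E137K in Chlamydia.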